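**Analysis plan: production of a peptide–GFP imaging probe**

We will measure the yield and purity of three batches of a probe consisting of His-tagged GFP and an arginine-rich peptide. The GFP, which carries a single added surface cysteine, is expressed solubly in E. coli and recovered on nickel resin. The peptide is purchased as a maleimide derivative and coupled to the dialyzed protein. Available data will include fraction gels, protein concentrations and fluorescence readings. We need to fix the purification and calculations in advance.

The standard choice is to clarify each lysate and load it promptly, and we will do so. That choice can fail when a cationic peptide is expressed as part of the tagged protein. Such fusions may escape the resin despite being soluble, possibly through masking of the tag, and can benefit from prolonged sarkosyl treatment before centrifugation. Our peptide is attached only after chromatography. It is absent from the lysate and column, so it cannot interfere with capture, and no detergent step is planned.

Cells will be lysed cold in Tris and salt buffer with EDTA-free protease inhibitors. The extract will be centrifuged, filtered and loaded the same day, then washed, eluted with imidazole and dialyzed into coupling buffer.

For each batch, we will estimate purity by gel densitometry and multiply that fraction by total eluted protein to obtain GFP yield. Coupling efficiency and recovery after removal of free peptide will be reported separately, along with fluorescence per mole. Losses that first appear after peptide addition will be investigated at the coupling stage.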